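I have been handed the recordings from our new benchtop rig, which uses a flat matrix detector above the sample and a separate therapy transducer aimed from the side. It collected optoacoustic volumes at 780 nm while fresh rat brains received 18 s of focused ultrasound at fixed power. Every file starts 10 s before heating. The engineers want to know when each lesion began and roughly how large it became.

Ordinarily I would outline the brightest voxels at switch-off, but that could exclude the core. Coagulating brain scatters more, probably cutting off its own light, so the center can fade during heating and finish below its surroundings. A different detector won't change that. I need to find where the rise is interrupted.

I'll convert each signal S to (S − B)/B, with B its baseline median, and drop voxels that fall immediately. Then I'll average in 0.4 mm shells of r = √(x² + y² + (z/h)²), with z along the sideways therapy beam and h the axial-to-lateral focal width ratio. The central downturn gives the probable onset.

Fitting A(1 − exp(−t/τ)) to power-on frames only, I'll flag shells that clear the noise, break off their rise and give R² < 0.95. The outermost flagged shell's two radii bracket the volume through V = (4/3)πhr³.

Experience elsewhere is mixed, so I must confirm the downturn on this rig, see that unsonicated tissue stays flat, and tune the cutoff against histology.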